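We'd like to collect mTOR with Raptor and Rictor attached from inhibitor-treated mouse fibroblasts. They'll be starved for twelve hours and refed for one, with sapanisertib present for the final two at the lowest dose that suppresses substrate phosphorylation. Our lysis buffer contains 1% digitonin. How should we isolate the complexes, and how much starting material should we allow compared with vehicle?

People generally worry that detergent will strip off the partners, but your digitonin is mild enough to retain both.

Pulling down a drug-bound enzyme does give me pause, because what a drug does to activity is a poor guide to what stays attached. Two hours of everolimus cuts recovery of Rictor as well as Raptor, even with phospho-AKT intact. Strong losses, though, go with the inhibitors that recruit FKBP12. Sapanisertib competes with ATP, and in your cells and buffer it suppresses phospho-AKT without reducing these associations.

So do an ordinary mTOR co-IP, with equal amounts of protein from treated and vehicle cultures. Keep the lysates cold, wash gently, and blot for mTOR and both partners. There's no need to scale up the treated sample.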